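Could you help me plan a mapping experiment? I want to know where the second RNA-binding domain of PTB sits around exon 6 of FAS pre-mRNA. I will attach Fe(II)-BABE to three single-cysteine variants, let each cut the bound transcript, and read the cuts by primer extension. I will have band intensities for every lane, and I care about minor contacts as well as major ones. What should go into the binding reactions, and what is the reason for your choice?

The usual choice is purified protein and RNA in buffer, on the assumption that anything cruder would spoil the chemistry. That rules out a useful condition. PTB makes discrete, specific cuts in FAS pre-mRNA in dilute HeLa nuclear extract, so run both side by side.

1. Confirm that your variants remain active. Prepare mock-conjugated, cysteine-free PTB as a control for each condition.
2. Heat the RNA briefly to 95°C, add binding buffer (20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂) and snap cool.
3. Assemble two sets of 33 µL reactions with 0.1 µM RNA and the same conjugate concentration, 0.9 or 1.2 µM. Include 9% (v/v) extract, 1 mM ATP and 20 mM creatine phosphate in one set.
4. Incubate for 30–45 minutes at 30°C and chill for 5–10 minutes.
5. Add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Stop with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA for primer extension.
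7. Normalize to invariant bands and divide each band by its own condition's control. Call ratios of at least 2 strong and 1.2–2 weak.
8. Replicate the weak cuts, and check that mutating the domain or its RNA site reduces cleavage.

My reason is that extract gives a similar pattern with reportedly better signal over background, which would help with your minor contacts. That improvement rests on a passing observation, and its size is unknown. Its cause is unsettled too. Extract proteins might reduce nonspecific binding, or the extract or additives might quench stray radicals.

You can choose without knowing the cause. If the patterns differ, validate them with mutants first. Otherwise, adopt extract if its cuts are reproducibly clearer, and keep buffer if it does just as well.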